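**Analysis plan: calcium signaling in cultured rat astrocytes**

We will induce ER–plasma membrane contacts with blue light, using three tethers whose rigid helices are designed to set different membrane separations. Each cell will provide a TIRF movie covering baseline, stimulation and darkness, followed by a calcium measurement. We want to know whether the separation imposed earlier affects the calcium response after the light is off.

These calcium readings arise from cells carrying whatever contacts have not yet dissolved. Longer spacers build larger contacts sooner, release them more slowly and leave a higher plateau, contrary to effective-concentration reasoning. A common delay would therefore confound earlier separation with continued tethering.

At matched expression and illumination, we will fit recovering contact area to A(t) = P + (A_peak − P)exp(−kt), with P unconstrained. Each calcium result will be reported alongside the half-time, ln2/k, and the area still above baseline. Because the effect's size in astrocytes is uncertain, extended pilot recordings will set the delay.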